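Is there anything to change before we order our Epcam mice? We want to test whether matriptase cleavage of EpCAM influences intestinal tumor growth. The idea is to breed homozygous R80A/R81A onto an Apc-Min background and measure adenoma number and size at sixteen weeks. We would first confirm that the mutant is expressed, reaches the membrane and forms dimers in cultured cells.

Best answer: Change the allele and the endpoint. R80A/R81A homozygotes die at two to three weeks with a badly leaking gut, much as Epcam knockouts do. Nobody has pinned down why, but all three of your checks miss the defect.

Order R80Q or R80L and keep Arg81. These avoid the early null-like disease and remove most of the extra cleavage seen when the inhibitor HAI-2 is absent. The mice still have colonic damage and a milder leak, and live only two to three months, so sixteen weeks is too late. That damage could itself affect tumors, so score it too.

Confirm resistance by co-expressing the mutant with matriptase, with wild type alongside. Then compare your first homozygotes with wild-type littermates, Epcam knockouts and gut-specific matriptase knockouts for survival, plus histology and permeability at about three weeks. Matching the matriptase knockout is a good sign, though it falls short of showing the same mechanism. Blot intestinal tissue as well, since cells can overstate resistance.

If the line is clearly unlike the Epcam knockout, start the Apc cross with an endpoint before two months.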